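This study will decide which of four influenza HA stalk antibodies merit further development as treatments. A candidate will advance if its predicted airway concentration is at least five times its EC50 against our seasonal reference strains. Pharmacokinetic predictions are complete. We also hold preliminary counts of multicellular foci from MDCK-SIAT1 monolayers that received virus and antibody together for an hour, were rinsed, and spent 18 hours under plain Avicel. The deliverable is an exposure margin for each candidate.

Margins calculated from the preliminary counts could be about tenfold too small, eliminating useful candidates. Foci require spread, and stalk antibodies can act mainly during that period, when these wells contained none. We will therefore repeat the titrations with antibody maintained at full concentration in the overlay, count clusters of at least five cells, and divide predicted airway concentration by the refitted EC50. Because this behavior may differ among antibodies, each candidate will undergo continuous, overlay-only and washout exposure in triplicate. Preincubation will be dropped only where the first two agree.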